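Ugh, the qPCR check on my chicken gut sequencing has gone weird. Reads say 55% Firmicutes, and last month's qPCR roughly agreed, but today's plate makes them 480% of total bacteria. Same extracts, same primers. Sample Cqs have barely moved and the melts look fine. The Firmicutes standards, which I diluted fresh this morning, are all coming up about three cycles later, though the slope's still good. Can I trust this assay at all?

Yes, the assay is probably fine, and today's standards are the likely culprit. Three cycles late means about eightfold less template than assumed, and 480% divided by eight is 60%, close to your reads.

A good slope points to the stock or first dilution, so check for an extra 1:10 step, a calculation slip or poor mixing after thawing. Otherwise, the stock may have degraded or stuck to the tube.

Requantify it by Qubit, remake the series and run it beside today's with a few samples. If last month's Cqs return, it was the dilution. If both run late, use a new stock.

Report the rerun values, and keep concentrated single-use aliquots in low-bind tubes for next time.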